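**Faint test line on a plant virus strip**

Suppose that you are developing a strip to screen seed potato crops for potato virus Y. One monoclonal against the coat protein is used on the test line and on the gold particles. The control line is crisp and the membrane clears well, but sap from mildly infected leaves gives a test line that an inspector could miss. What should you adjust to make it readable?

Find out which way the line responds to conjugate before adding any. Where a single monoclonal does both jobs, extra gold or extra antibody on each particle can reduce the signal. Both do so in lumpy skin disease virus strips, possibly because the detector covers sites needed for capture. Findings vary among laboratories, and strips built on one Salmonella clone gain signal until background interferes. For a potato virus, start with the following procedure.

1. Check the direction. Run half, present and double optical density (OD) in duplicate, keeping the conjugate volume constant. Use healthy sap as the blank and a weak positive diluted in that sap.
2. Look for a second antibody against a separate epitope, since this may bring the largest gain. For lumpy skin disease virus, a suitable pair roughly triples the best single-antibody signal. Try both orientations and reject any that marks healthy sap.
3. Find the least detector antibody that keeps the gold red when salt is added. Prepare conjugates at 0.5, 1, 1.5 and 2 times that amount.
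4. Record their spectra. Discard any with a clearly broadened or strongly red-shifted peak, paying particular attention to the half loading, which can aggregate.
5. Run every remaining conjugate at OD 0.5, 1, 2, 4 and 8, with blanks and weak positives. Use one volume throughout, because the best OD depends on it. A new pair needs this grid too.
6. Compare the best setting with your original on serial dilutions of positive sap. A darker line at one concentration does not establish a lower detection limit.

Adopt the titrated pair if its blanks are clean. If you must stay with one antibody, cut the conjugate if more makes the line fade, and raise it only if the line darkens while healthy sap stays negative.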